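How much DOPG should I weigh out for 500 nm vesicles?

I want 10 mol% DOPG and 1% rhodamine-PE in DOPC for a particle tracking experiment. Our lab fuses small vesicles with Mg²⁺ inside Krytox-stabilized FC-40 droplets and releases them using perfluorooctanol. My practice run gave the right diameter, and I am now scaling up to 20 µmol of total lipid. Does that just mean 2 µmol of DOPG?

Matching the recipe to the target is standard, but here it would give roughly 25% DOPG, because droplet processing keeps the other two lipids only about a third as well. Measure your practice run's input and product by LC-MS with internal standards. Each lipid's product/input ratio, divided by DOPG's, gives its retention rᵢ. For targets tᵢ, weigh out fractions xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Assuming one third, you need about 3.6% DOPG, or 0.7 µmol. That estimate is unproven, so try amounts on either side and measure the resulting compositions.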